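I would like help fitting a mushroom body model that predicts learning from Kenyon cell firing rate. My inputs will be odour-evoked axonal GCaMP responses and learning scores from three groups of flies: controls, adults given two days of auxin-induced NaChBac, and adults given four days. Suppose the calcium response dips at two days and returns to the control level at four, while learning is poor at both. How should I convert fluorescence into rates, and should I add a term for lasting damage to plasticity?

The usual approach is to scale ΔF/F into firing rate with one conversion for all groups, and it fails here because the relationship changes with expression time. After two days of NaChBac, Kenyon cell spiking and overall axonal calcium are both reduced. After four days, spiking is still strongly suppressed, yet axonal and dendritic calcium looks normal. Your model would assign normal firing to cells that can barely spike, then use the damage term to explain their poor learning.

Calcium can enter without action potentials. Slow NaChBac plateaus probably open calcium channels while local compensation builds up the influx, although the recovery could be a passive side effect of expression. You do not need to choose between these explanations to fix the fit.

1. Give each induction period its own controls, lacking the channel but receiving identical auxin treatment.
2. Record from Kenyon cell somata in whole-cell mode in vivo, at each time you test learning. The four-day recordings matter most, as a calibration made at two days will not transfer.
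3. Hold near −60 mV and inject one-second steps from −40 to +100 pA, spaced 10 pA apart.
4. Count the small, fast, narrow spikes, verifying them visually. Exclude the plateaus.
5. Compare each group's curve of spikes against current with its control curve, and use those curves to constrain the model cells' excitability.
6. Keep axonal calcium as a separate measured quantity. Do not model the cells as completely silent, since plateaus persist and the flies still learn somewhat.

If you can only image, average cell-body ΔF/F over several odours and all somata, including non-responders. Expect a reduction at both times. Use it as evidence of a deficit only, because it includes synaptic input and non-spiking calcium, and even a control-sized value would not establish normal firing.

Leave the damage term out for now, and first fit the model with measured excitability.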